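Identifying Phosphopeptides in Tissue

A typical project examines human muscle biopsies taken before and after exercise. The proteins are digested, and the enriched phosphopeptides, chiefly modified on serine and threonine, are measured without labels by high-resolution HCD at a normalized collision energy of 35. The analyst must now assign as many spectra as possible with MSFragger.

Collisions this energetic strip most phosphates, leaving few of the intact fragments that variable modifications predict. Phosphate should therefore be specified solely through labile offsets, even for multiply phosphorylated peptides. Remove the variable modification, select labile mode, and allow 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. Enable delta mass localization with a fragment remainder of −18.01056.

This typically yields about 15% more matches than combining offsets with variable phosphate, although TMT labeling narrows the advantage to a few percent. Near an energy of 25, the two perform similarly. Margins vary, so confirm them on representative runs.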